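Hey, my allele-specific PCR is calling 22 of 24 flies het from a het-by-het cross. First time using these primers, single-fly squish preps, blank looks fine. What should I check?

Most likely your primers are amplifying both alleles. You'd expect about 12 hets, or 16 if one homozygote dies, and a clean blank says nothing about specificity. I'd check things in this order.

1. Run both reactions on a known wild type, a known het and, if available, a homozygous mutant. A mutant band from wild-type DNA, or the reverse, means the assay is at fault. Sanger sequencing a flanking product from six of your "hets" will also settle it.
2. If the primers cross-react, try an annealing gradient from about 55 to 68°C, drop to 28 to 30 cycles and dilute the preps 1:5. Use hot-start Taq, because proofreading enzymes can remove the discriminating base. If your allele is a small indel, lowering MgCl₂ in small steps to about 0.8 to 1.0 mM may also curb mismatched priming. The window is narrow and results vary between labs, so check it on squish preps of your controls. Failing that, redesign with an extra mismatch at the third base from the 3′ end.
3. If sequencing confirms the hets, look at the cross. With a lethal or sickly allele over a balancer, nearly all surviving adults really are het, and the same applies if you picked flies by the balancer marker.
4. If controls behave but sequencing disagrees, suspect carryover during squishing. Use a fresh tip per fly and take a buffer-only blank through the prep. Use males or virgins too, since mated females carry sperm DNA.

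If the primers still won't discriminate after one redesign, switch to a restriction digest, dCAPS or sequencing.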